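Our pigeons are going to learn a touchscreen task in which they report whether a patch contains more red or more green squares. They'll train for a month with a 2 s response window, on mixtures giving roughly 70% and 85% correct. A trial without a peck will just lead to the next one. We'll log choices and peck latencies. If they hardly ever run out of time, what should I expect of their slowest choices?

Be prepared for either a plateau above chance or a fall towards 50%. A low miss rate won't tell you which. In adult humans judging motion with practised deadlines near 1.5 s, estimated accuracy can end at about chance for easy and hard stimuli alike while misses remain rare. Whether people lower their criterion or make timed guesses without a penalty is unsettled, and even the pattern differs among labs. With birds, colour and a longer window, it is a risk you'll have to measure.

For each pigeon, count unanswered trials and plot accuracy by latency for both mixtures, with confidence intervals. Fit a fixed-bound decision model with drift variability, apply the 2 s cutoff, and compare its predicted misses and late accuracy with yours. Some decline can arise from drift variability alone, so look for a steeper fall or fewer misses than the model allows.

If you find either, add blocks with unlimited time to learn whether the window is responsible. If the model matches both, keep it as your working account. If late pecks are too sparse, report ordinary accuracy and latency for this window and make no claim about its endpoint.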